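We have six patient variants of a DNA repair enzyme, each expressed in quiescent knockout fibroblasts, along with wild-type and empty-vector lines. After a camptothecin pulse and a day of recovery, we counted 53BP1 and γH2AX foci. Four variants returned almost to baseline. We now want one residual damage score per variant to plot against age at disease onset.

A plot built from these counts could place the most damaging variant at the mild end. To see why, write the excess foci in genotype g as roughly

F(g) = s(g) × B(g),

where B is the number of remaining double-strand breaks and s is the fraction visibly marked. Ordering by F is safe if s is similar across genotypes. But a variant with twice the breaks, marked a quarter as efficiently, shows half the foci. Because 53BP1 and γH2AX share a pathway, s can fall for both together.

No general correction for s exists, so you need a measurement that does not contain it. Neutral comet tails reflect the broken DNA itself. Run comets on all eight lines, above all the four apparently recovered variants, since low F could mean either low B or low s.

Subtracting background gives

E(t) = treated mean tail moment − vehicle mean tail moment,

at t hours after washout. Obtain E(0) and E(24) in at least three independent experiments with unsaturated tails. Plot E(24) against onset age, and report E(24)/E(0) as the fraction remaining.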